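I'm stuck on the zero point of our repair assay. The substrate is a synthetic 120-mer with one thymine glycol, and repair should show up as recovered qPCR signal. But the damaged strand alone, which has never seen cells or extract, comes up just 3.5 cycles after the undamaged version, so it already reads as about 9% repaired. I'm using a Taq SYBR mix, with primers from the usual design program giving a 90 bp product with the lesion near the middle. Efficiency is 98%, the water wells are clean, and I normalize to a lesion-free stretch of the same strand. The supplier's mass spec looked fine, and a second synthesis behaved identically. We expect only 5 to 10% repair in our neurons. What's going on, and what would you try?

Most likely, Taq is reading through the thymine glycol. The block is incomplete, the damaged strand gets another chance every cycle, and each full copy then amplifies normally, so a few percent bypass could explain your 9%. The other candidate is a small lesion-free fraction, which routine mass spec can miss and a second synthesis can reproduce.

I would first move the primer that binds the damaged strand so that it covers the lesion with an A and its 3′ end lies one nucleotide past it. Taq extends this poorly, probably because the lesion acts like a mismatch, which can widen the gap to five or six cycles (2 to 3% background). The best position may vary with sequence, so compare neighboring ones on both templates. Keep your Taq mix, since proofreading enzymes can erase most of the gap, possibly by trimming the primer.

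If background stays too high, cut the damaged molecules with Endonuclease III or VIII before PCR with your original primers. Both enzymes prefer duplex DNA, so anneal a roughly 30-base, 3′-blocked complement over the lesion, avoiding the primer sites. Try 10 units on up to 1 pmol for an hour at 37 °C, running damaged and undamaged strands with and without enzyme.

If only the damaged strand moves several cycles later, bypass was the problem, and you should digest every recovered sample. A seven-cycle gap puts background below 1%. If the signal persists with more enzyme, suspect lesion-free or otherwise uncleavable material, check cleavage on a denaturing gel, and ask about further purification.

Before using neurons, confirm that you can resolve mixtures containing 0, 2.5, 5 and 10% undamaged strand. If you deliver a duplex, make its complement unamplifiable, for example with mismatches at the primer site away from the lesion, or it will swamp the repair signal.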